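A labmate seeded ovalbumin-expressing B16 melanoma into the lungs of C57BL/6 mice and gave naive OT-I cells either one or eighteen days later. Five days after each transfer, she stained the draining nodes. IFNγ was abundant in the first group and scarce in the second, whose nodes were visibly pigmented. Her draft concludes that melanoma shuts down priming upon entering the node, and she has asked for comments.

Her only good response began one day after injection, when tumor debris probably acts as an adjuvant. Expect settled nodules to trigger recognition but little IFNγ well before they spread.

She should add day 7 recipients, unchallenged controls and a stable, noninvasive line, confirming by quantitative PCR that nodes remain clear through harvest. She should stain for CD69 at 24 hours and for IFNγ in companion mice five days after transfer. If only IFNγ fails with the stable line, neither invasion nor progression is necessary. Published findings conflict, so these groups must decide it for her model.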